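A well given more nuclear extract can show less DNA repair activity, although purified repair enzyme works normally. Other proteins in the extract probably cover the small amount of DNA provided as substrate.

Similarly, DNA from a sheep's nasal swab can test negative for a bacterium by PCR, yet positive when diluted tenfold. Background DNA is a possible inhibitor. In both assays, the sample brings its own interference.

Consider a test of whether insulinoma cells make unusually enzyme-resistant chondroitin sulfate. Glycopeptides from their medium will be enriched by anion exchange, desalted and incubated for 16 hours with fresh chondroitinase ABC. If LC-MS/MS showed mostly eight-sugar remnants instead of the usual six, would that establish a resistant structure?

The inference assumes full enzyme activity in a partly purified mixture, where other constituents may restrain it. The enriched fraction corresponds to the extract or swab, and unfinished trimming to the weak signal. A property of the preparation could thus be credited to the chains.

Here the inhibitors are known. Nucleic acids accompany the chains through anion exchange and can leave octasaccharides dominant despite overnight digestion. They can be destroyed, so dilution is unnecessary. Incubate one aliquot with benzonase for two hours at 37 °C in magnesium-containing buffer, heat-inactivate and ultrafilter. Then digest it beside an untreated aliquot, searching both for hexasaccharides with zero to four extra disaccharides. A shift toward hexasaccharides would indicate inhibition.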